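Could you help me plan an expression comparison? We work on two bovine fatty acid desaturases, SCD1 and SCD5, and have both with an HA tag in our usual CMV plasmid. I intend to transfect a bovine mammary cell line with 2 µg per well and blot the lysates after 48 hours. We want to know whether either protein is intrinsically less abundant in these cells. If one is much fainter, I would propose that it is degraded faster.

A quick reading of that blot could label a protein unstable when it is really being held back by its construct. The same vector can restrict two relatives to very different degrees. This is known for human G6PC2 and G6PC1 in rat 832/13 cells, where a large gap from pcDNA3.1D roughly disappears with pJPA5, although both are CMV vectors. To learn whether it applies to your desaturases, compare them in a second backbone before explaining any gap.

1. Subclone both SCD1 and SCD5 into another high-expression vector. Keep the HA tag and its position unchanged. Move the stronger protein too, because it may also rise, and you need the ratio within each vector.
2. Make at least two independent preparations of each of the four plasmids, so that DNA quality cannot pass for a difference between proteins.
3. Transfect all four on the same day at your usual 2 µg and at a lower dose, such as 0.5 µg topped up with empty plasmid. The lower dose helps reveal whether one protein catches up only because the other can rise no further.
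4. Harvest at 48 hours and blot a dilution series of every lysate. Use only bands that are above background and below saturation, and normalize them to loading.
5. For each vector and dose, divide the normalized SCD5 signal by the normalized SCD1 signal. The gap is shrinking if this ratio moves toward one.

Let those ratios decide the next job. If the gap shrinks at both doses, report that it depends on the vector and carry on with the better backbone. If it shrinks only at 2 µg, suspect a cellular ceiling and do not read the similar bands as equivalence. If it survives the change of vector, measure both mRNAs and the turnover of both proteins to test your degradation idea.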